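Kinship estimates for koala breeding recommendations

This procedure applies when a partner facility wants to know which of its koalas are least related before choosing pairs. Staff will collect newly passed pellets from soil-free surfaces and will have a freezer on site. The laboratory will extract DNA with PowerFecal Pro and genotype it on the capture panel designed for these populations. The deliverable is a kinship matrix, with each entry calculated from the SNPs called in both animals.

1. Have staff wash pellets before anything is frozen. Washes leave about a sixth of loci uncalled, whereas pellets frozen untreated and then shaved leave about two thirds. Pairwise estimates suffer from the gaps in both animals.
2. Within two hours of defecation, invert an intact pellet 10 times in a 5 mL tube with 800 µL of CD1 lysis buffer, then discard the pellet. Buffer without shaking and removal still loses about half the loci.
3. Put the wash at −20°C immediately, and extract within a month.
4. Use the liquid in the kit's first step. Incubate for one hour at 65°C, vortex for seven minutes at maximum speed and complete the extraction. Elute in 100 µL and concentrate to 50 µL.
5. Assess each sample by its uncalled fraction, because total DNA also counts microbes and diet.
6. Compare genotypes with tissue or another pellet from that animal, because completeness does not prove accuracy. Build the matrix from well-called washes that agree.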